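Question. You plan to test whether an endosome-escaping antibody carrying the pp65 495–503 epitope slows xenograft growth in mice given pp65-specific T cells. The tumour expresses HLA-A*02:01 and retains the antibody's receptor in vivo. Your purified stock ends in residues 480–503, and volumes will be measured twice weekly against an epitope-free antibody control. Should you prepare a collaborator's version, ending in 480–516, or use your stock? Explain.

Model answer. Loss of the target in the animal is the usual concern, but this tumour keeps its receptor.

A subtler issue is that a surface display stands in for events inside the cell. Entry is overstated wherever material that only touches the outside contributes appreciably to the readout. In culture this happens with 480–503, because a fusion ending at the epitope's final anchor loads surface MHC-I directly. A culture assay of cytosolic delivery therefore needs a native tail, ideally of 13–16 residues, as in the collaborator's version.

Here, however, the measurement is tumour growth in mice. In xenografts with this kind of fusion, surface loading is undetectable, and escape-competent versions slow growth similarly with or without the tail. A new preparation would cost time to remove a background that doesn't trouble this setting. Use the 480–503 stock and compare the growth curves as planned.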